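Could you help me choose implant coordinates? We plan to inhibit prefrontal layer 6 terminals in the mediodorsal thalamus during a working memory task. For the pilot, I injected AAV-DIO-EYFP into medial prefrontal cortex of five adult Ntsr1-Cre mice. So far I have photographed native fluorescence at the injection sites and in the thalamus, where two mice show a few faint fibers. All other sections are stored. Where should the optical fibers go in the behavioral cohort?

Before choosing coordinates, find out whether your mice label the pathway you intend to inhibit. Ntsr1-Cre marks layer 6 in motor cortex, but prefrontal results are mixed. GN220 can label a small layer 5a population with dense accumbens axons and no layer 6 cells. A line listed as GN209 can label mostly layer 6 corticothalamic cells with some layer 5. The evidence is thin, and founder line is untested as the explanation. With the first pattern, thalamic light could do nothing, and you would wrongly dismiss the pathway.

1. Get the founder designation from whoever supplied your breeders.
2. Immunostain EYFP in the stored sections to recover thin axons and dim cell bodies.
3. Counterstain the injection sites. Calbindin marks layer 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. The gap between calbindin and Ctip2 is 5a. Locate prelimbic cortex by its parvalbumin-poor layer 2/3.
4. Count cells per layer in every mouse. Your weak thalamic signal might simply reflect few labeled cells.
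5. Survey each brain at 300 micrometer intervals, making sure to image accumbens as well as thalamus. Outline accumbens with calbindin and the ventral tegmental area (VTA) with tyrosine hydroxylase.
6. Divide axon length by imaged volume, and compare targets as ratios within each mouse.
7. Put the same virus into primary motor cortex of Cre-positive littermates. Normal layer 6 labeling argues against defective reagents or mice.
8. Confirm the targets by retrograde tracing, since layer markers cannot establish them. Expect accumbens-projecting cells mostly in layers 2/3 and 5a.

If you find layer 6 cells with substantial thalamic axons, place the fibers just above the densest mediodorsal field. If you find layer 5a cells innervating accumbens, repeat the pilot in FoxP2-Cre and take coordinates from those brains. That line labels mainly layer 6, although it includes some layer 5 and also reaches VTA.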